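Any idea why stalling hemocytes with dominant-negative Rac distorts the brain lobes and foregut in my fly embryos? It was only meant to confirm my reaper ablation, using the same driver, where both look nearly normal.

My best bet is that the stalled hemocytes themselves do the damage. They arise in the head, so RacN17 leaves a living clump beside the brain and foregut, crowding them and depositing excess collagen IV. Trapping can herniate the gut and deform the nerve cord, though collagen's role in your defects needs checking. Reaper removes that source, so a verified ablation is the better test of what needs hemocytes.

- Check for a pileup first by staining hemocytes and collagen IV. Distortion should track the clump, and coexpressing reaper should relieve it (use UAS-lacZ to control for GAL4 dilution). Even partial relief with dominant-negative collagen IV would implicate the matrix.
- The driver may leak into head tissues sensitive to RacN17. Check with UAS-GFP and try another driver.
- Ablation may be late or incomplete, hiding a real requirement. Count survivors at stages 12 to 15, including in the head, and add hid if many remain.

For cleaner confirmation, use srpAS mutants, which lack hemocytes. Avoid srp nulls, which also disrupt the gut.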